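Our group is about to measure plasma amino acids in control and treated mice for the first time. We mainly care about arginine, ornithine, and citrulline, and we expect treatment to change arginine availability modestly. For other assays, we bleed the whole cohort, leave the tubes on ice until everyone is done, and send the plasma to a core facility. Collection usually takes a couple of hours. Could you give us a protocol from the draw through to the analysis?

The essential change is to centrifuge each sample immediately and quick-freeze its plasma. Arginine is normally around 100 µM, but two hours as iced whole blood can leave it below 20 µM, with ornithine above 150 µM. That would overwhelm a modest treatment effect. Arginase probably converts arginine to ornithine and urea in the tube, and you cannot rely on cold, EDTA, or a clean draw to stop it. The evidence is preliminary, so how often and how fast this happens is unknown.

1. Put a centrifuge beside the bleeding station. Space out the animals or assign a second person to processing.
2. Collect into EDTA and spin that tube at once.
3. Pipette off the plasma, quick-freeze it, and store it at −80°C. Write down each interval from draw to freezing.
4. Tell the core to deproteinize as soon as samples thaw, because plasma also contains arginase.
5. If waiting is unavoidable, validate it first. Split blood from several mice per group and compare immediate separation with your longest hold. Proceed only if the shift is small relative to your expected effect.
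6. If treatment might injure the liver, measure alanine aminotransferase and arginase activity. Injury raises plasma arginase, so identical delays could bias groups differently. Normal results do not prove preservation.
7. Review every mouse before averaging. Arginine should usually exceed ornithine. Suspect conversion when arginine is very low, ornithine is high, and their total is about normal.
8. Calculate global arginine bioavailability as arginine/(ornithine + citrulline). Expect roughly 0.8 on chow and as low as about 0.5 on high-fat diets. Conversion can drive it under 0.1.

Do not report values from held blood as circulating concentrations without validating them against promptly processed samples. Tubes change unevenly, so a fixed correction is unreliable. If those values matter, collect again.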